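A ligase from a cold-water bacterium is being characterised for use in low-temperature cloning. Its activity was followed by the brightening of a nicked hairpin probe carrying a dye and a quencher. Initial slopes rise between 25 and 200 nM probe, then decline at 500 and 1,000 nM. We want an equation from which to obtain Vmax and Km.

Most people would first add a substrate-inhibition term. However, the observed rate is g(S) × Vmax·S/(Km + S), where g is the fraction of sealing reported promptly. If concentrated probe responds late, g drops below one and mimics inhibition. Slopes alone cannot separate the two factors, so fit only where g ≈ 1. That means filling in roughly 10–225 nM, even without saturation. The boundary, perhaps 300 nM, is poorly established, so check your traces for lags. A gel with quencher-free substrate eliminates g. Fit Ki only if fraction ligated × S/time falls there too.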